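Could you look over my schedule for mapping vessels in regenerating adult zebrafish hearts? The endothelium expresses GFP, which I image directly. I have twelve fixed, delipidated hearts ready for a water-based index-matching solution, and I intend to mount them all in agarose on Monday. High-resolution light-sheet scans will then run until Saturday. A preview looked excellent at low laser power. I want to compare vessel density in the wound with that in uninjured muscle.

Before mounting, add 1% (w/w) EDTP (Quadrol, not EDTA) to the matching solution, agarose and imaging bath. GFP dims while waiting as well as under illumination, so even at low power, Saturday's hearts could seem poorly vascularized. EDTP brightens GFP and slows both losses.

Mix 1 g with 99 g of medium, recheck the refractive index and equilibrate the hearts in darkness. Keep exposure low, since protection is partial. Evidence over days is mostly qualitative, so first run spare slices through your schedule with and without EDTP, comparing the fraction of signal retained.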